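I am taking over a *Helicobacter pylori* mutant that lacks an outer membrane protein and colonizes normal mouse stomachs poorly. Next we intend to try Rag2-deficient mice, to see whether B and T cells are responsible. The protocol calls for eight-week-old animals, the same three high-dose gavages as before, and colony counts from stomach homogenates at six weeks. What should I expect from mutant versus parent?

What catches my eye is the combination of abundant input and reduced opposition. If success comes cheaply enough, strong and weak contenders end up with the same score. It reminds me of testing lipid raft association in cold detergent, where even a tenuous association holds. Only a more demanding, intermediate temperature tells it from a normal one.

Repeated large gavages into a host without adaptive defences could be just as undemanding. I suspect that the counts will look closer than the strains' abilities warrant, perhaps identical, and that we would announce an immune evasion protein when it might really help the bacteria stay in place. A *Borrelia* adhesin mutant can appear fully rescued in SCID mice at 10^4 organisms while remaining badly defective at 10^3, probably because burdens saturate. That evidence is thin, and tells me neither the dose nor the outcome for a stomach.

I will therefore pilot both strains in Rag2-deficient mice at our present dose and at tenfold steps below it, keeping the schedule fixed. If a defect is being hidden, it should emerge at a dose where the parent still colonizes consistently. I would confirm that in about ten new mice per group, with a complemented mutant. I will not attribute the defect to B and T cells on equal counts from the present protocol alone.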